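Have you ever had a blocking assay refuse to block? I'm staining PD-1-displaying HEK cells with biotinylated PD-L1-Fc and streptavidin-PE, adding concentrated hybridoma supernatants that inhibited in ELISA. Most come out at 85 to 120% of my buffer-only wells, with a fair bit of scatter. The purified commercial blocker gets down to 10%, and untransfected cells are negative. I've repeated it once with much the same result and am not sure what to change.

My best bet is that avidity is beating your antibodies. Dimeric PD-L1-Fc on cells with abundant PD-1 is hard to compete off, especially if premixed with streptavidin. Titrate the ligand and use its EC30 to EC50. Preincubate cells with supernatant for 30 to 60 minutes on ice, add ligand without washing, then wash and add streptavidin-PE separately. If your antibodies target PD-L1, preincubate with the ligand instead.

There are three other likely causes:

- There may be too little antibody. Measure mouse IgG and aim for 10 µg/mL or more.
- Concentrated medium may distort staining, which would explain the scatter. If it contained serum, albumin concentrated to near blood levels might raise the specific signal and hide partial blocking, even with untransfected cells negative. Spin and buffer exchange the supernatants (this won't remove albumin), gate on live cells, and normalise to an equally concentrated irrelevant supernatant, checking whether it reads above buffer.
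- The antibodies may recognise only plate-coated protein, in which case you need other clones.

To separate these in one run, stain PD-1 and untransfected cells with each supernatant plus fluorescent anti-mouse IgG (use PD-L1 cells for anti-PD-L1 clones). Alongside, titrate the commercial blocker in buffer and concentrated medium. Poorer blocking in medium implicates the matrix. Weak cell binding suggests low concentration or poor native recognition, while strong binding points to avidity or a nonblocking epitope.

If it remains unclear, purify the best cell binders on protein G and titrate down from 50 µg/mL.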